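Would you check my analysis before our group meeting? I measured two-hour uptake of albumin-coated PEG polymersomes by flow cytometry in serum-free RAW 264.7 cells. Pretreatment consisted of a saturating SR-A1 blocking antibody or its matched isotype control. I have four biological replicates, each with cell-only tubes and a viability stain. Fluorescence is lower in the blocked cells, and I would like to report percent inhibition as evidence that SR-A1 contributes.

A percentage taken straight from raw medians would understate inhibition, because both readings include autofluorescence. Once you subtract that, your planned comparison is sound.

Similar assays need more care when the blocker is saturating fucoidan, which can increase bare polymersome uptake and obscure blockade. Its effect on coated particles must then be judged against its effect on bare ones. Your cells were blocked with an antibody, so that source of enhancement is absent and calls for no adjustment here.

Gate on live single cells and subtract the matching cell-only median from each sample. Within each replicate, calculate:

Percent inhibition = 100 × (1 − antibody signal / isotype signal).

Show all four values with their mean and confidence interval, and run a paired test on the log background-subtracted signals. Check that viability is comparable between treatments.

A consistent reduction supports a contribution of SR-A1 to uptake of these coated particles. Present it as the share of uptake that the antibody inhibits under your conditions, since blocking may be incomplete.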